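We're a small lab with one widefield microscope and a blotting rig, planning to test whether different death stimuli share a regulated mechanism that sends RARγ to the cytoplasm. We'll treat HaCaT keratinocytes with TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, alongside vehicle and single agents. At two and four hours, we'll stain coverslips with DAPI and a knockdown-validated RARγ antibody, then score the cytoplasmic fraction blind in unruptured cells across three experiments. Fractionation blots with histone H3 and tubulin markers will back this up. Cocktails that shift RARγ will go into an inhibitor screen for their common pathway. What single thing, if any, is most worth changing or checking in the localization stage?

To get from a shift with both cocktails to a shared mechanism, we need the signal to be RARγ, the protein to have really moved, and the movement to be regulated. Knockdown validation covers identity, while blind scoring and single agents cover observer bias and the effects of cycloheximide alone. Cell rounding can blur nuclear light into the cytoplasm on a widefield microscope, but fractionation does not share that optical error.

That leaves regulation, which presumes that the nucleus still holds its contents. TNF plus Smac mimetic activates caspases, which cleave nuclear pore proteins and can make the nucleus leaky well before the plasma membrane ruptures. The z-VAD cocktail blocks that route, but it favors necroptosis, where we cannot assume an intact nuclear barrier either. RARγ that is not bound to chromatin could therefore drift out under both treatments, for different reasons, in cells we would score as unruptured.

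Would our controls notice? DAPI stains DNA, and histone H3 is held in chromatin, so both stay nuclear even when the envelope leaks. Tubulin tells us about cytoplasmic contamination of the nuclear fraction. We could get clean markers and perfect agreement between blots and images from leakage alone. Sampling at two hours helps only if it precedes the damage, which we don't know. Nor would the screen sort this out, since an inhibitor of upstream death signaling would prevent leakage and look like a hit.

The main risk is that we mistake a failing nuclear barrier for regulated export, so the best single addition is a co-stain for an unrelated soluble nuclear protein on the same coverslips. An NLS-tagged tandem GFP, close to RARγ in size, would also serve. We should advance a cocktail to the screen only if RARγ moves out in cells that still keep that marker nuclear.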